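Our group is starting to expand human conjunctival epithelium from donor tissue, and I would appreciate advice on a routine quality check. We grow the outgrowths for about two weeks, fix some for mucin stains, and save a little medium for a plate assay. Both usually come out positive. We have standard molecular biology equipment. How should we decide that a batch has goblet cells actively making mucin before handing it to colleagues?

Build the check around change from the original tissue. A batch that has stopped synthesis could pass both of your present tests on its reserves alone.

1. Save fresh epithelial RNA and protein from each donor. Take outgrowth alone after seven and fourteen days, and compare both with that starting sample, as losses often come early.
2. Follow MUC5AC transcript by RT-qPCR, normalized to several genes that culture leaves unchanged. If it is absent while those genes and the fresh target amplify, the batch fails.
3. Immunoblot equal amounts of reduced protein. Read the MUC5AC smear near and above 500 kDa, because smaller bands can outlast it.
4. Assay lysates and identically timed supernatants with UEA-1, correcting for cell protein. Examine each trend separately, since their ratio can look healthy while both sink.

Release batches with measurable transcript, a clear smear, and no second-week drop in any readout beyond normal replicate variation. Supporting evidence is sparse, so derive minimum levels from your first donors. A failure will not tell you whether goblet cells shut down or were outgrown.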